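An effect can rise and be cleared away while an experiment is still running, leaving little to measure at the end.

Some bacteria make a brown pigment from homogentisate. This precursor can peak as colour first appears and nearly vanish while darkening continues, probably because it oxidises quickly. Someone who waits for a richly brown culture can miss it and propose the wrong pathway. Any accumulating pool that also has an outlet carries this risk.

**Exercise**

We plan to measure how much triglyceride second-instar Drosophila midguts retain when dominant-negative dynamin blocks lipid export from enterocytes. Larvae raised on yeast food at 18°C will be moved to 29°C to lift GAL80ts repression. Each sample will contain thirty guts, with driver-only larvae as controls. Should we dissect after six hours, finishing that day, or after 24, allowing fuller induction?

**Solution**

Both options judge a triggered build-up from one sample. The longer the wait, the more opportunity other processes have to remove what has gathered. Gut lipid corresponds to the precursor, and the fully induced larva to the reassuringly brown culture. A late sample could therefore understate retention and suggest that export does not need dynamin.

The analogy cannot supply the hour, but in this tissue droplets increase within three hours, fill most of the posterior midgut by six, and are strongly reduced by 24. Prolonged inhibition may impair uptake too, although this is untested.

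Choose six hours. Move larvae onto prewarmed food, shift the controls identically, and normalise triglyceride to polar lipid. Stain siblings with Nile red at harvest, and if droplets are sparse, examine earlier times before extending induction.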